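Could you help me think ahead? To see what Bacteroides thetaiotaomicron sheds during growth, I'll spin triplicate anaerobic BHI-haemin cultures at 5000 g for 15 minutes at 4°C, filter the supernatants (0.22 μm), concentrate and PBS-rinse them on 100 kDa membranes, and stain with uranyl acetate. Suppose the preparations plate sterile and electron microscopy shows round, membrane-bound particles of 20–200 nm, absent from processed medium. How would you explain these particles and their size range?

The processed medium shares the broth, filters, PBS and stain with the samples, so it accounts for broth particles, membrane debris and uranyl phosphate precipitates. However, it has never contained cells, so any artefact that needs bacteria would not cancel in this comparison.

One such artefact is membrane torn from cells during centrifugation. To change the interpretation, this would have to supply most of the particles. Pelleting at 5000 g is gentle, and although packing can disturb surface polymers, extensive envelope fragmentation normally takes sonication, pressure disruption or chemical treatment. Most cells are also removed before filtration, leaving few to be damaged there. Handling is therefore likely to contribute little compared with hours of release during growth.

Another is spontaneous lysis, since membrane from dead cells can reseal into vesicles, and sterile plating would not reveal this. Lysis could matter in old, declining cultures, but it should be a minor source in healthy, growing ones. Bacteroides species readily bud vesicles while intact, so widespread death is not needed to explain the observation.

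The particles are best explained as outer membrane vesicles shed by B. thetaiotaomicron. The outer membrane bulges where it is loosely tethered to the peptidoglycan and pinches off, enclosing periplasmic material in a bilayer containing lipooligosaccharide and proteins. Budding has no fixed template, so local differences in tethering, composition and curvature give a broad spread of diameters, and 20–200 nm is typical. The lower end approaches the limit to which a bilayer readily bends, and such vesicles are still retained by a 100 kDa membrane. The upper end partly reflects the 0.22 μm filter, so larger vesicles may be underrepresented, while drying in stain makes the measured diameters approximate.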